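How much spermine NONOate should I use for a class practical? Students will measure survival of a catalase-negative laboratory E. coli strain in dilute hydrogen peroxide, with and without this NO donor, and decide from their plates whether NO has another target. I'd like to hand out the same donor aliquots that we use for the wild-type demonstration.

Prepare a tenfold dilution too, and compare the two before class. With the related donor DEA NONOate, the dose that works better in wild type, 0.6 mM, doesn't sensitize catalase-negative cells to 0.5 mM H2O2 in buffered LB. A dose of 0.06 mM does. Students given only the stronger dose would dismiss a real second pathway, which depends on blocked respiration and the flavin reductase Fre.

Your donor releases NO more slowly, and the advantage of a low dose hasn't been established for it, so don't simply copy those concentrations.

Pick a peroxide dose that prevents growth without reducing viable counts. Test it alone, with your regular aliquot and with the dilution, and test each donor dose alone. Express counts as fractions of the starting count. You have sensitization when the combined fraction is smaller than the two individual fractions multiplied together, beyond replicate variation.

If both fail, explore other peroxide doses, donor doses and sampling times. Hand out the regular aliquots if they sensitize, and the diluted ones if only they do.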